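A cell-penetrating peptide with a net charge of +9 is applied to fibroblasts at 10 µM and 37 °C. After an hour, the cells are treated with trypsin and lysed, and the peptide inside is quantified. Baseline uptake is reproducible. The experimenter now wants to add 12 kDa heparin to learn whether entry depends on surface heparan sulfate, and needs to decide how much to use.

The measured signal sums free peptide entry and entry of complexes. Assuming that heparin must inhibit ignores the second term. When peptide outnumbers sites on long chains, aggregates can form and lift uptake severalfold, probably through endocytosis.

To locate that range, let P be peptide in µM, H heparin in µg/mL and M chain mass in kDa. Peptide per chain is R = PM/H. Charge balance gives a rough capacity of n = 55/9, or about 6. Sites therefore match peptide at H = PM/n = 20 µg/mL. A competition control needs spare sites, so start at R ≤ n/3, meaning at least 60 µg/mL.

Nothing in this arithmetic says which term wins. Low doses can also inhibit, and laboratories disagree, so measure a series such as 0, 2, 5, 10, 20, 60 and 120 µg/mL.

If aggregate endocytosis causes a rise, three things follow. Light scattering should reveal particles in unfiltered mixtures. At 4 °C, heparin should inhibit relative to cold peptide alone. Short, non-aggregating fragments should give no boost. Such a rise leaves heparan sulfate dependence open, so test that with heparinases.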